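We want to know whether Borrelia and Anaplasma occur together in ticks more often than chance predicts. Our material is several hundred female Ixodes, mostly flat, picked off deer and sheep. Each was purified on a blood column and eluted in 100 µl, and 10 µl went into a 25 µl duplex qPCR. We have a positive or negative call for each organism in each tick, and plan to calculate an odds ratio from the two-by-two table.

A positive call arises only when the tick is infected, a target copy reaches the well, and the extract permits amplification. Ticks taken from hosts, including flat ones, can yield extracts that break the last condition despite column purification. The usual result is a blank well, with little warning from delayed Cq values elsewhere.

Let p be true prevalence, d the chance of sampling a copy, and f the chance that an infected extract blocks that target. The expected positive fraction is roughly p × d × (1 − f). Each target has its own f. Extracts that block both create false double negatives, which can suggest an association, while those that block one turn coinfections into single infections. The odds ratio therefore needs f near zero for both.

Reducing template lowers f but also lowers d. With N copies in eluate volume V and total tested volume v, sampling is Poisson with mean Nv/V, so d is at best 1 − exp(−Nv/V). For 100 copies in 100 µl, two 2 µl wells give 98%. Little is lost at that load, and extra replicates help with lighter ones.

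Because failure is all or nothing and varies between extracts, f must be assessed by counting.

1. Select 40–50 negative extracts spanning both hosts and every feeding stage.
2. Add both targets to the master mix at 10,000 copies each per reaction.
3. Run each extract at 2, 5 and 10 µl per 25 µl, with a spike-only control.
4. Check Cq and count failures per target. Accept only a volume without failures, expecting about 2 µl and going lower if needed. Zero among n gives an upper 95% limit near 3/n.
5. Retest every tick negative for either organism at that volume, unspiked and in duplicate. Then rebuild the table and calculate the odds ratio.

Do not use the spike failure rates to correct the old table, since selecting negatives enriches for inhibition. Reports from different laboratories disagree, so let this check decide for your assay.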